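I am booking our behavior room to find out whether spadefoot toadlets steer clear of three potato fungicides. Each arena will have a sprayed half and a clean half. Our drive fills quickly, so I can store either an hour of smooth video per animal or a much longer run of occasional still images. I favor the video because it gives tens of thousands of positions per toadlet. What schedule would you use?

Choose the stills, and take one every 15 minutes for about 24 hours, with infrared lighting overnight. Sparse scoring usually shifts mean occupancy by only a point or so, although it can cost you a borderline significant result. Stopping after an hour can shift it by tens of points and hide avoidance altogether, because toadlets may not have moved or settled yet. A null result from your video would therefore leave the question open. For each animal, calculate the percentage of stills on the sprayed half, ignoring those at the boundary, and extend recording if the running percentage has not steadied.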